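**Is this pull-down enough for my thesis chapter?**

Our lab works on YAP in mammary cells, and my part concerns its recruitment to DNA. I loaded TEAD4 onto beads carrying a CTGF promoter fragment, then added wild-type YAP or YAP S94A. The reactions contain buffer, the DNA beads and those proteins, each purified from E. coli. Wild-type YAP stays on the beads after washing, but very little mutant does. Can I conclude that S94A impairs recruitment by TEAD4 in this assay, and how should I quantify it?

**Best answer**

A rushed figure could get the size of the defect wrong, because a saturated wild-type band or unequal TEAD4 loading distorts the comparison. A rushed objection that S94A isn't specific would also be mistaken here. Your interpretation is sound.

That objection matters in cells, where the mutation weakens association with SRF as well as TEAD. CTGF responds to both, and the mutant can abolish other responses that TEAD depletion increases. To establish a TEAD requirement there, you would deplete TEAD in the presence of wild-type YAP. Your proteins were purified from bacteria, however, and TEAD4 is the only partner in the tube. There is no SRF interaction to lose.

Go ahead with a routine binding analysis.

1. Run both YAP preparations on a stained gel to confirm comparable purity and concentration. Spin out aggregates before use.
2. Include DNA beads without TEAD4 for each YAP protein, so that you can measure background sticking.
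3. Keep bead volume, incubation time and washes identical, and check that equal amounts of TEAD4 remain on the beads.
4. Measure input and bound YAP within the detector's linear range. Subtract the matching background from each bound signal, then normalize to input and to recovered TEAD4.
5. Divide the corrected mutant value by the corrected wild-type value. Repeat independently and show every replicate. If the mutant band is below your detection limit, report an upper bound.
6. Try several YAP concentrations, since a large excess can conceal an affinity difference. Because washing disturbs equilibrium, describe the result as relative retention and avoid quoting a dissociation constant.

Provided the controls hold, write, "S94A impairs recruitment of YAP by DNA-bound TEAD4 in a purified system." The mutant comparison supports that statement directly, and your chapter needs no knockdown to make it.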